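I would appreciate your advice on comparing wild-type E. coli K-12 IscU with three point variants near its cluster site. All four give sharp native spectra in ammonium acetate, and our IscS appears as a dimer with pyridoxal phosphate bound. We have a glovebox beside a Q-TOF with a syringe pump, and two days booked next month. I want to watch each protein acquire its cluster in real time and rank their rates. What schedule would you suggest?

Change the buffer before anything else. Ammonium acetate inhibits assembly, however sharp the peaks and however well IscS holds its cofactor. Expect roughly a quarter of the usual desulfurase activity, although the effect on assembly may differ and the mechanism is unsettled. With sulfur arriving slowly, your four proteins could look misleadingly alike.

The week before, strip zinc equally from all four, since it prevents iron binding. Keeping oxygen below 2 ppm, transfer them and IscS into deoxygenated 200 mM ammonium formate, pH 8.0.

Use one recipe throughout: 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, triggered with 0.2 µM IscS. Hold that 1:50 ratio even if the reaction seems slow, or +32 Da sulfur adducts will crowd the spectra. Staying under 15 µM IscU helps avoid nebulizer blockage, though your source may differ.

Next, spend a day at the spectrophotometer, because assembly is still slower in formate than in Tris/NaCl. Follow each protein anaerobically at 456 nm in both formate and 50 mM Tris, 150 mM NaCl, pH 8.0. Calculate ε = A/(IscU concentration × path length), and estimate the inhibition from the ratio of initial slopes. See whether the ranking holds across buffers. If it changes, you cannot generalize the ranking from the Q-TOF.

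On your first instrument day, infuse each fresh reaction straight after adding IscS. Write down the dead time, acquire for 25–30 minutes and express cluster-bound IscU as a fraction of all IscU signal. Compare each curve with its optical counterpart.

On the second day, confirm the peak at roughly +174–176 Da. A [2Fe-2S] cluster should gain about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. Sulfur adducts alone prove nothing about assembly, as they need no iron.

Present the rates as comparisons made in formate, without claiming physiological values.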